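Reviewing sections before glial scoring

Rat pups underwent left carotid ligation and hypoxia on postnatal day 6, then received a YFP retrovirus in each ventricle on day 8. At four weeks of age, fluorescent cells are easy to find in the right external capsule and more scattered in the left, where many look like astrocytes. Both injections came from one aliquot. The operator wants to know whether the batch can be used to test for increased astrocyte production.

**Likely cause.** Sparse labeling on the injured side is expected and does not by itself indicate a failed injection. The vector needs accessible, dividing cells. Two days after the insult, many of those progenitors have probably been lost, and the expanding stem cells are too scarce to replace them. Discarding sparse brains could remove the most injured animals.

**What to do.**

1. Retain each brain unless there is independent evidence of bad delivery, such as a misplaced needle track.

2. Count every YFP cell in matched external capsule samples. Divide left by right to obtain R.

3. Examine about 1/R times as much left-side tissue to classify similar numbers. Keep these extra sections out of the calculation of R.

4. Stain for GFAP and GST-pi. Give weakly stained and double-negative cells their own categories because they may be immature.

5. Report counts and fractions together. Calculate R × (left astrocyte fraction / right astrocyte fraction). This is the decisive check: if R were 0.25, even a tripled share would mean a quarter fewer labeled astrocytes.

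6. In the next cohort, collect some brains 48 hours after injection, when most label is still in the subventricular zone. An already low R points to fewer founders or very early death. A further drop by the endpoint points to reduced survival or expansion. Count dividing cells at injection and stain for apoptosis afterward to help tell these apart.

7. Add hypoxia-only shams to confirm that the right side is a reasonable control.

**Cautions.** Astrocyte enrichment may reflect which cells survived, so it cannot establish fate switching. Experience with this deficit covers only one injury model and injection time. Run a new pilot for adults, milder insults, later or pre-injury labeling, or vectors that infect nondividing cells.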